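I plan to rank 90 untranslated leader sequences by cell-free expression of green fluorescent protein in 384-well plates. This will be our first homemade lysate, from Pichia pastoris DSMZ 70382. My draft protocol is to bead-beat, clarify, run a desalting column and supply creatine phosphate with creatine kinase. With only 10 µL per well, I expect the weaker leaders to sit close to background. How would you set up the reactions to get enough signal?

Drop the column and use fructose-1,6-bisphosphate (FBP) as the energy source. In crude lysate of your strain, FBP yields about twice as much green fluorescent protein as creatine phosphate with its kinase, although careful tuning of the latter could narrow the gap. Make both changes together, because creatine phosphate is the expected winner in gel-filtered lysate.

Build your master mix around 35% clarified lysate, 40 mM FBP, 7.6 mM magnesium acetate, 60 mM HEPES and 141.5 mM potassium acetate. Include 0.5 mM ATP, 1 mM other nucleoside triphosphates, 0.1 mM amino acids, 0.25 mM spermidine, 5 µM polyG, 1 mM DTT and T7 RNA polymerase. Dispense it onto your templates, reserving some wells without template to measure background.

Resist supplementing the mix to brighten the weak leaders. NAD at 0.33 mM lowers yield, and neither 0.15 mM cyclic AMP nor 20 mM phosphate brings a detectable gain. Run all 90 leaders in one batch of crude lysate with FBP and none of those three additives.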